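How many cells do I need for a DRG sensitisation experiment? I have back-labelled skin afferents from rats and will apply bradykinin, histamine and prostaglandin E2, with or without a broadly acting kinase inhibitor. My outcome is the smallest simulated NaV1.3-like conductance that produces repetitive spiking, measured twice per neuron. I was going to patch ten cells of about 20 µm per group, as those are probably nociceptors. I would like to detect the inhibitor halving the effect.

Change the cells before choosing the number. Those small afferents are nearly at their tipping point already, so you would probably miss even total inhibition. Skin afferents above 30 µm start further away, and you can expect an absolute shift around four times as large.

Pick ones that spike transiently and convert with added conductance. Both before and during the mediators, hold at −65 mV and find the minimum conductance giving more than three spikes at the current rheobase, rechecking rheobase as you go. Normalise to capacitance and take Δ = before − during. Cells that need no added conductance count as zero and stay in, so skip log ratios. Compare Δ between groups with baseline as a covariate.

Each group needs about 16 × (SD/(fΔ))² cells for 80% power at the 5% level, where f is the fraction blocked. Planning values of Δ = 0.16 nS/pF, SD = 0.09 and f = 0.5 give roughly twenty, plus spares for cells that will not convert. Those inputs are tentative, so check them with vehicle first.

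If the inhibitor's target turns out to be restricted to small neurons, use many more of those or another readout.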